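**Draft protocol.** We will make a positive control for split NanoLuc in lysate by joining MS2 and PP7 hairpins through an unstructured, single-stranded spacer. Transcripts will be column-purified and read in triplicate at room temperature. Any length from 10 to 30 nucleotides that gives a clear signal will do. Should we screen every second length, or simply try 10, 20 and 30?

**Comments.** Sparse sampling can mislead when a connector sets the direction of two partners as well as their separation. In rigid junction tags, about 8 added nucleotides can abolish light while about 18 partly restore it, probably through helical rotation. That requires a paired spacer able to hold an angle. Yours is unstructured and swivels freely, so there is no periodic trough for a fine screen to find. Three lengths are enough.

1. Transcribe the 10, 20 and 30 versions.
2. Titrate them at matched RNA amounts.
3. Divide each reading by that of reporter without RNA.
4. Keep the brightest as your control.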